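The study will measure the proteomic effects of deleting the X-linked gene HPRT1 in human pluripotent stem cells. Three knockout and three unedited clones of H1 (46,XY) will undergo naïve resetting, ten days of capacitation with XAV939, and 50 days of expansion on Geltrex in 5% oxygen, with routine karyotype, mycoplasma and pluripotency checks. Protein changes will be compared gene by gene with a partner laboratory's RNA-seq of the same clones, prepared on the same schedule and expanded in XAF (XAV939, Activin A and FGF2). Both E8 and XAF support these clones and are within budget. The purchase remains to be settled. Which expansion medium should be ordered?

Since both media support the clones and are affordable, the choice turns on whether either would distort the knockout contrast or its comparison with the RNA data. The X linkage of HPRT1 raises the first possibility. In female cells, naïve resetting can reactivate the silent X, and later culture conditions can influence how well inactivation is restored and maintained, changing the dosage of many genes. H1, however, has a single X and no inactive copy to reactivate or erode. That consideration favours neither medium.

Resetting can also erase imprints, and fifty days of expansion allows variant cells to spread. Imprint loss would largely precede expansion, and neither medium would be expected to repair it. Three clones per genotype and the scheduled karyotyping offer reasonable protection against mistaking one clone's history for an effect of the deletion.

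Purine supply bears more directly on the phenotype. Cells lacking HPRT1 cannot salvage hypoxanthine or guanine and depend on new synthesis, so the hypoxanthine and folate in the basal medium may affect the size of their response. Adequate growth in both formulations argues against severe limitation in either. Any subtler nutritional influence is a reason to keep conditions alike between laboratories.

The remaining issue is cell state. E8 maintains pluripotency through FGF2 and TGF-beta, whereas XAF supplies Activin A and suppresses Wnt signalling through tankyrase inhibition. XAV939 also stabilises tankyrase substrates such as AXIN without requiring a change in their transcripts, but knockout and unedited clones receive it equally, so that shared shift should largely cancel. A response to the deletion that depended on medium would not cancel between an E8 proteome and an XAF transcriptome. It would risk being read, gene by gene, as regulation after transcription.

XAF should be ordered. It matches the partner's cultures, and nothing about this male line or this deletion gives E8 a compensating advantage. Confidence in that choice is high, and the existing checks are sufficient.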